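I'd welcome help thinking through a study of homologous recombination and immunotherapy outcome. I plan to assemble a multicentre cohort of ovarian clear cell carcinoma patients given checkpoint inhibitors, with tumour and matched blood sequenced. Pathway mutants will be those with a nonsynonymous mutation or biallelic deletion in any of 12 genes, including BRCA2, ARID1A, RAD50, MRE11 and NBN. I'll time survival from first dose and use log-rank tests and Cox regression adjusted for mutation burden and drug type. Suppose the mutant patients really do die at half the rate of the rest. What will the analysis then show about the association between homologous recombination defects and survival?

The interpretation depends on what actually separates the two groups. ARID1A is mutated in roughly half of ovarian clear cell carcinomas, whereas defects in core recombination genes such as BRCA2 are uncommon. As a rough estimate, 100 patients might include 50 with ARID1A mutations and another 5 to 10 qualifying only through other genes. Some 80 to 90% of the pathway mutants would therefore be ARID1A mutants, compared with none of the controls.

ARID1A is a chromatin remodeller. It contributes to DNA repair, but its loss does not usually produce BRCA-like recombination deficiency in these tumours. It also alters transcription and immune signalling, and often accompanies PIK3CA mutations. These differences could affect survival, and they will not cancel between groups, because the grouping itself selects for them. Adjusting for mutation burden and drug type does not remove them. Counting any nonsynonymous variant weakens the label further, since many of the remaining mutants will carry passengers or retain a working allele.

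With enough deaths, the analysis will show separated survival curves and a hazard ratio near 0.5, unless the covariates explain part of the difference. That will essentially be an association with ARID1A status, and it will not establish one with homologous recombination defects. ARID1A should be modelled separately, with recombination deficiency defined by pathogenic biallelic loss of core genes or by genomic scar scores. That group may well prove too small for a useful estimate.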